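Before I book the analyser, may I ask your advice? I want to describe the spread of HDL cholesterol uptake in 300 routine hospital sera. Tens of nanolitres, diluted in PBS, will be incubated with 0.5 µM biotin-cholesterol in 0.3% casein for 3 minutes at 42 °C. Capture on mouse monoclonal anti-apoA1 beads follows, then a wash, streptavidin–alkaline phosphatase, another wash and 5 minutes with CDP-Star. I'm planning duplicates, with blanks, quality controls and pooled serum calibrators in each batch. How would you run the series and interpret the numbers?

With routine hospital sera, my first thought is that some will be icteric, haemolysed or lipaemic, and some will contain rheumatoid factor. Could that widen your distribution artificially?

Tens of nanolitres in a reaction of, say, 100 µL is a dilution of a few thousandfold. Bilirubin at 300 µM becomes roughly 0.1 µM, and the beads are then washed twice before any light is produced. Neither it, haemoglobin nor turbidity will be there to absorb or scatter the signal. Could fat soak up the probe beforehand? Even 10 g/L of triglyceride becomes a few mg/L, against 3 g/L of casein that is already carrying the probe in every tube, so I would expect little effect.

Rheumatoid factor is most troublesome when it bridges a capture antibody and a labelled antibody. You detect with streptavidin, so there is no second antibody to bridge, and at this dilution there should be far too little to block the beads. I don't see these interferents materially changing the spread, and I wouldn't exclude sera on appearance.

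So I would book the analyser and run it as planned. Randomize the sera across batches, keep storage and thawing consistent, and make the dilution in steps so that you pipette manageable volumes. Hold the 42 °C incubation and substrate timing constant. Subtract blanks, convert to units of the pooled calibrator, and accept batches on preset quality control limits. Repeat discordant duplicates, and dilute further anything above the calibrated range.

Then plot the histogram and report the median, interquartile range and central 95%, with the within-batch and between-batch CVs alongside. Variation well beyond that imprecision can be read as real differences in HDL cholesterol uptake per volume of serum, reflecting both the amount of HDL and its activity, in your hospital population.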